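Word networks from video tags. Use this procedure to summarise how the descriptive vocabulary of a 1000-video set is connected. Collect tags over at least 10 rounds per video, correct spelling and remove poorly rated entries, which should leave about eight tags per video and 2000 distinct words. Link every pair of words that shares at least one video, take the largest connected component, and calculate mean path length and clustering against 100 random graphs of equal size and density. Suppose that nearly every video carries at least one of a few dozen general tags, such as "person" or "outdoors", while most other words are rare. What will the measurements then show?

I'll start by counting edges. Eight tags make 28 pairs, so 1000 videos give about 28,000 links before duplicates, perhaps 20,000 to 25,000 afterwards. Across 2000 words, that means an average degree of 20 to 25 and a density near 0.01. Comparable random graphs should have clustering near 0.01 and paths of roughly 2.7 to 2.9 steps.

Would keeping only the largest component leave me with an unrepresentative core? It would if many videos had entirely separate vocabularies. But nearly every video carries a general tag, and those tags will co-occur or share neighbours. A rare word is stranded only if none of its companions connects to that core, so I expect to lose a few percent at most, too little to matter.

Those general tags also keep paths short, since two rare words can usually meet through one or two hubs. Meanwhile, each video's tags are all linked together, giving any word used once a local clustering of one. That makes me cautious about interpretation, because arbitrary tags would also cluster strongly. Testing for semantic organisation would require shuffling assignments while preserving word frequencies and tags per video, although the stated descriptive comparison remains valid.

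I expect a small-world pattern, with nearly all the vocabulary in one component. Mean path length should be roughly 2.3 to 2.8, similar to or slightly below random, and mean local clustering roughly 0.7 to 0.8, dozens of times the baseline. Global transitivity would be considerably lower because the hubs connect many otherwise unlinked words.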